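Heat a nematode reared at 20°C, and large stress granules appear in the core of its gonad. Rear it just four degrees warmer, and the same shock produces hardly any, possibly because the worm has acclimated.

Bacteria can be altered in far less time. Half an hour in saline buffer can leave Pseudomonas aeruginosa alive but, for unknown reasons, much less able to form colonies on agar containing triclosan, which it usually resists.

No common mechanism is implied, but each organism brings its past to the assay.

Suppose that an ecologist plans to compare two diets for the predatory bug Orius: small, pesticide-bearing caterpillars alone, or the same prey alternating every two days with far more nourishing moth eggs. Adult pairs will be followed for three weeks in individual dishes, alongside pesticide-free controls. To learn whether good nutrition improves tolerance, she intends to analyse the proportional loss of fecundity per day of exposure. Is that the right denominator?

It treats all exposure days as equivalent, whatever came before, although earlier conditions linger in the body. The egg meal is her warm incubator or saline wash, and what it changes is appetite. Counting days will overstate the alternating bugs' dose, making them seem tolerant when they may simply have eaten less.

Between rich meals two days apart, Orius takes about a third as many caterpillars as it otherwise would, probably getting by on reserves. Half the exposure days therefore means something like 15% of the intake, though that figure has a narrow basis. She should offer equal surpluses, count surviving caterpillars at each change, correct for losses in predator-free dishes, and relate harm to prey consumed before claiming any difference in tolerance.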